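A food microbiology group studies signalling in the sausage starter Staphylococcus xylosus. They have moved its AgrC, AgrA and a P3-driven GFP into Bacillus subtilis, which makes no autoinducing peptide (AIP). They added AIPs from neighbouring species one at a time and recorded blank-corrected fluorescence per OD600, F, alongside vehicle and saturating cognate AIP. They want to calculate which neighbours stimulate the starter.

Test each peptide against cognate AIP too, and confirm its direction in S. xylosus. To see why, write F = B + eW, where B is vehicle signal, W the cognate increment and e relative efficacy. Then e = (F − B)/W, and the window is 1 + W/B. Basal AgrA activity inflates B, sometimes leaving only twofold. Subtraction removes B, but e also depends on the host: S. aureus AIP-III inhibits AgrC-I natively, yet scores roughly 0.7 in Bacillus. Your receptor may behave differently, but positive e alone cannot establish native stimulation.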